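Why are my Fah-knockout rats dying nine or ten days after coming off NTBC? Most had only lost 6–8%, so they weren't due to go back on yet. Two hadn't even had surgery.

They are most likely dying of acute liver failure, possibly with kidney tubular injury, because the withdrawal is too long. Fah-null rats deteriorate faster than mice and can die before losing enough weight to trigger a restart. The two unoperated deaths point away from surgery.

Put everyone currently off NTBC back on today. Get the vet to see any that are quiet, jaundiced or off their food, and give those NTBC by mouth, warmed fluids and glucose, since they may not drink. Euthanize any that are moribund.

Next time, reduce the dose instead of stopping completely, and restore it by the calendar. Alternate seven days at 0.2 mg/L with four at 5 mg/L, starting a week before any transplant. Don't extend the low phase because they look well, since nine-day phases can kill even at this dose. Your line may differ, so try several cycles in a few unoperated rats, shortening to five days if blood results or illness require it. Keep weight loss and poor appetite as reasons to restore the full dose sooner.

To confirm the cause, compare ALT, bilirubin, glucose and creatinine in rats late in withdrawal against rats on the drug, and fix liver and kidney from the next fresh carcass. Look for ascites, which can hide weight loss. If the liver damage is mild, investigate infection, particularly in an immunodeficient line. If rats still on NTBC have abnormal results, check the stock, dilution and water intake, because they may be starting withdrawal already injured.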